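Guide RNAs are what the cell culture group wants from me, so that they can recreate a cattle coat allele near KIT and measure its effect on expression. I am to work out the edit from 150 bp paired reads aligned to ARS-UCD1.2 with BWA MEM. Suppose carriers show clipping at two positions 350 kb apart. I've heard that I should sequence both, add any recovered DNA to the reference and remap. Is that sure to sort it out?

I can rely on it at this locus, although I should expect the discordant mapping to be largely cleared, with perhaps a few reads left over. At cattle KIT, one segment absent from the reference can generate genotype-linked clipping at its own position and at an intact site far away. Adding the segment works whatever attracts the stray reads, because it gives them their true source. If I simply cut at both clusters, I could build a rearrangement that no cow carries.

I need high-molecular-weight DNA from homozygotes of each genotype, since PCR favours the shorter allele. I'll amplify across both sites from cleanly aligned flanks and sequence the products with long reads. That is the step that tells me which site is really altered. Then I'll correct the consensus with short reads, locate it by BLAST, insert it, adjust the junctions until clipping there stops and remap everyone.

Any surviving cluster gets inspected in spanning long reads from a homozygous carrier, where a flank-to-flank match to the original reference means it is intact. I'll order guides only for the change that the sequenced allele shows.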